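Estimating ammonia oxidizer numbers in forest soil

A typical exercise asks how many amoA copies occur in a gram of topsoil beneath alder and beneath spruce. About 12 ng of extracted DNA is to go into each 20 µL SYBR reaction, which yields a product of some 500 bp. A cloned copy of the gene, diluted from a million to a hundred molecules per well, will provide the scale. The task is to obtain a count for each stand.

A standard curve transfers to samples only if both amplify alike. With PowerSYBR mix and a product this long, they do not. Even the top standard contains just picograms of DNA, and such DNA-poor wells amplify less efficiently than soil extracts. Compounded over cycles, the difference inflates the soil counts, and an acceptable slope does not reveal it.

The remedy is non-target carrier DNA, which lifts the standards while leaving the extracts nearly unchanged. It largely closes the efficiency gap and reduces the overestimate, though soil can still read about threefold high against circular plasmid. More is not better, as doses above 0.1 ng/µL give artifactual efficiencies over 100%. The choice of mix also matters: on limited evidence, the benefit extends to Maxima but not to PowerUp.

For the two stands, use PowerSYBR and make sure the primers do not match pUC19. Add that plasmid to the whole master mix at 0.05 ng/µL final, so that each standard, soil sample and blank receives 1 ng.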